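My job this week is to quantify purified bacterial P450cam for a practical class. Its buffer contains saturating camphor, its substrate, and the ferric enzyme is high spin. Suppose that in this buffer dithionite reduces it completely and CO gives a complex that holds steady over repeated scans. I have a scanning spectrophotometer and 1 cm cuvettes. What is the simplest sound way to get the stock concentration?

A high-spin P450 full of substrate reminds me of human CYP11B1. When that enzyme is saturated with 11-deoxycorticosterone, dithionite reduces only some of it, and the CO difference assay can understate its concentration. The likeliest reason is that the ferric remainder cannot bind CO, perhaps with some loss of the complex as well. For that protein I would swap the substrate for 5 mM Cymal-5.

Here, though, I have P450cam that reduces completely and forms a stable complex. No ferric fraction is left to miss, and the signal isn't fading while I measure. The ordinary assay will count all the intact enzyme, so I have no reason to remove camphor or add detergent.

I'll dilute a sample to roughly 1 µM in its own buffer, add dithionite and save the reduced spectrum as my baseline. Then I'll bubble CO gently in the fume hood and scan again. Dividing (ΔA450 − ΔA490) by 0.091 gives the cuvette concentration in µM. I'll multiply by the dilution factor and give the class that number.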